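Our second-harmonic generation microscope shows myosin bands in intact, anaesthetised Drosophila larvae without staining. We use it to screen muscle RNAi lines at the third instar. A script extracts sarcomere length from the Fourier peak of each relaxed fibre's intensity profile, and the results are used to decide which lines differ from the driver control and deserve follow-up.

1. Choose similarly sized larvae without Tubby. This marker, carried on TM6B, shortens sarcomeres by itself.
2. Capture VL3 from end to end, mount consistently, and record fibre length. Sarcomeres lengthen with growth within the instar, so ranking Fourier spacings alone can make small lines look like hits.
3. Plot spacing against fibre length for each line in a pilot. Reports of this dependence are mixed, so verify it on our rig.
4. Set a shared fibre-length window before scoring. This is the main protection against size bias. Try 400–500 µm, but move it to where intact animals overlap, and collect more larvae if overlap is poor.
5. Average qualifying fibres per animal and log exclusions, because larvae are the replicates.
6. Fit `sarcomere_length ~ genotype + fibre_length + batch` and test for unequal slopes, since imbalance can remain inside the window.
7. For hypercontracted lines, add unmatched results and body mass, because matching may conceal their phenotype.
8. Assay crawling in every hit, as inactivity can lengthen sarcomeres indirectly.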